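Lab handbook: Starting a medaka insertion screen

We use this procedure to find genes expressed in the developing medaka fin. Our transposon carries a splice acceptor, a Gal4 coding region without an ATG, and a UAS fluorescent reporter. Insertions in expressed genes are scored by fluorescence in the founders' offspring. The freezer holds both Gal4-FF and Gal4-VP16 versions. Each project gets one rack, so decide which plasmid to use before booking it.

1. Default to Gal4-VP16. Gal4-FF seems gentler, but as a fusion expressed at endogenous levels it may be undetectable, leaving you without lines. Bright zebrafish Gal4-VP16 fusion lines can be overtly healthy.
2. Compare the plasmids before raising fish, because the evidence is limited to one zebrafish backbone. Inject each with and without transposase mRNA, starting at 25 pg each of DNA and mRNA.
3. Image stage-matched embryos with identical settings. Those without transposase should be dark.
4. Reject a visibly dimmer vector, since extra founders may not compensate. Raise the brightest 20–30% from the stronger one.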